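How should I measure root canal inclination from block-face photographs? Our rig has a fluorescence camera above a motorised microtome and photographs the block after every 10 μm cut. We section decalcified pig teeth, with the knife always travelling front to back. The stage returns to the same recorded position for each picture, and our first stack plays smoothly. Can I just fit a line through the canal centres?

Your knife always travels one way, and stage readings would miss any resulting block movement. Smooth stacks can hide cumulative drift that reads as canal inclination. It can reach a few hundred microns in two-photon tomography, though that estimate reflects one instrument and the cause is unproven.

Measure yours by embedding the next tooth with fluorescent spheres that survive processing and span several cuts. A sphere's centre should stay put between photographs, so its displacement equals the difference between their offsets. Solve all offsets together by weighted least squares, anchoring one photograph, and subtract them before fitting your line.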